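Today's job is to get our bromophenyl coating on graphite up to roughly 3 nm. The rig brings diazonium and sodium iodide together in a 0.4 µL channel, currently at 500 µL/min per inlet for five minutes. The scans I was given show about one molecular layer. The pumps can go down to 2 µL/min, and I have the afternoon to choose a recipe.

The lowest setting tempts me, but it means six seconds of residence. Iodine made during radical generation would have time to build up and probably trap the radicals, so I could end up with another monolayer.

I will begin at 60 µL/min per inlet, since 0.4 µL divided by 120 µL/min is 0.2 seconds. That target may not transfer between rigs, so I will also try 20 and 180, all for five minutes. Whichever measures thickest becomes my fixed flow. After that I will increase only duration, allowing perhaps two hours because later layers grow slowly.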